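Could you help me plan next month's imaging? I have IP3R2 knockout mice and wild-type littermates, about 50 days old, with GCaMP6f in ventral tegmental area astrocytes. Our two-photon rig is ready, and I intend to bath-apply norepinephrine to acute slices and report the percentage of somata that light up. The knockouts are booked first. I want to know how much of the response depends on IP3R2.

Move the wild types to the front of your schedule. Norepinephrine at 10 μM can recruit nearly every astrocyte soma in this region, but some preparations show nothing obvious even at 40 μM. Nobody knows why labs differ, so establish that yours responds. If it does not, run hippocampal slices as a positive control and hold off on interpreting knockouts.

Choose GCaMP6f-expressing, SR101-positive somata at 820 nm, where brightness is independent of calcium. Switch to 920 nm, take three baselines, and apply 10 μM norepinephrine in TTX for three minutes. Compute ΔF/F0 = (F − F0)/F0 with F0 fixed before the drug. Analyze the minute after the whole field rises two standard deviations above its baseline mean.

Make maximum amplitude, area under the curve and trace shape your main comparisons. Most knockout somata may still respond, with a steady elevation roughly a third as high as the wild-type oscillations. A percentage scores both alike and could hide most of the IP3R2 dependence. Evidence for this pattern is thin, so check it against your own traces.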